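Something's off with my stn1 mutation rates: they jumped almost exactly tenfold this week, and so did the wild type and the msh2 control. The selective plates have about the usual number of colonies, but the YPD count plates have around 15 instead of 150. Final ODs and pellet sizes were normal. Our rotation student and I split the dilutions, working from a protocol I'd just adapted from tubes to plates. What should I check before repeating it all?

Your count plates almost certainly received tenfold fewer cells than the calculation assumes. Normal ODs and selective counts, with the same shift in every strain, point to the newly adapted dilution series.

1. Look first for an extra tenfold step. In a plate, it's easy for one person to treat the first well as undiluted and the other as 1:10. Each of you should write down what you actually did, including the handoff and which well you plated.
2. Check the volumes against the tube protocol. Transferring 2 µL into 198 instead of 20 into 180, or plating 10 µL instead of 100, would give exactly this result. If you handled separate samples and both sets are low, suspect the written protocol.
3. If those match, test mixing and the multichannel with dye, though these errors usually give more scatter. Mix about ten times and change tips between steps.

If you still have the cultures, dilute two or three by both methods and plate on the same YPD batch. Getting 150 from tubes and 15 from wells settles it in two days, and a hemocytometer count gives you the expected density today.

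If you identify the error, recalculate with the true dilution and keep the data, noting that 15 colonies gives a noisier count. Otherwise, repeat using tubes rather than assuming a factor of ten.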